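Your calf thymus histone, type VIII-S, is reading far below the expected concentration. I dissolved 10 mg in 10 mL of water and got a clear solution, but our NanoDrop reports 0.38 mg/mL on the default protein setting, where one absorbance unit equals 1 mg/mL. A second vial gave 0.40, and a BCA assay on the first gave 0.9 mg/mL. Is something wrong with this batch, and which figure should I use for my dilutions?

Nothing in these numbers suggests a bad batch. Use 1 mg/mL, the concentration by weight, for your dilutions. If your protocol calls for measured protein content, use the BCA figure of 0.9 mg/mL instead, and keep to the same basis throughout.

The NanoDrop reads low because its default setting assumes a protein with a typical share of aromatic residues. Histones have no tryptophan and only a few tyrosines, so a 1 mg/mL solution of core histones gives an absorbance of roughly 0.3 to 0.5 at 280 nm. Your readings of 0.38 and 0.40 are just what you should get, and they show that the two vials agree well.

The BCA result is also reassuring. Lyophilized powder carries some water and counterions, and histones respond somewhat differently from a BSA standard, so a 10% gap is unremarkable. There is no need to repeat the assay or top up the solution.

For quick checks on future stocks from this lot, blank with water and divide the absorbance by 0.39 to get mg/mL by weight. You can also choose the custom protein option and enter an E1% of 3.9. Dilute working solutions will absorb too weakly to read reliably, so measure the stock and calculate from there. Avoid cross-checking by Bradford against BSA, since that dye responds strongly to basic residues and can give you yet another figure.

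Type VIII-S is an arginine-rich histone fraction rather than a single purified protein, so report concentrations in µg/mL along with the lot number, and treat any molarity as approximate. Freeze the stock in single-use aliquots at -20 °C or below, and make dilutions fresh in low-binding tubes, because histones stick to glass and ordinary plastic. At a few µg/mL, those losses can matter more than the difference between 0.9 and 1.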